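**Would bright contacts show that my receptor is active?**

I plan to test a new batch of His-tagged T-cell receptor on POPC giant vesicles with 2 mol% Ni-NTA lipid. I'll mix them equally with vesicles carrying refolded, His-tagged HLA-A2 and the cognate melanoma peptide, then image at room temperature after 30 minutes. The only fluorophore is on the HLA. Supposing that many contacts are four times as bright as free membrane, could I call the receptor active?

**Best answer**

Not from that alone. Your assay treats accumulation as proof of a particular partner, without showing who is on the other side. Whenever two surfaces carry the same molecule, it has a chance to pair with itself. Even a very weak attraction may suffice, probably because membranes hold the molecules close together and in register.

Your brightest junctions could therefore join two HLA vesicles. Overlap would explain a doubling, and self-binding could supply the rest. A completely dead receptor batch might pass.

Refolded, dye-labeled class I peptide-MHC can adhere and concentrate between Ni-NTA vesicles by itself. You wouldn't guess this from its known partners, or from CD2 and CD58, which don't do it alone. Image your HLA vesicles without receptor, at the same loading, and calculate R = I(contact) / [I(free A) + I(free B)] from background-subtracted means. Overlap gives 1, and any excess is your self-binding baseline, provided that a lipid dye stays near 1.

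Then put a distinguishable lipid dye in the receptor vesicles and score HLA–receptor contacts separately from HLA–HLA contacts, across at least three preparations. An active receptor should enrich HLA at the mixed contacts, and should do so less with a weaker peptide on the same HLA.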